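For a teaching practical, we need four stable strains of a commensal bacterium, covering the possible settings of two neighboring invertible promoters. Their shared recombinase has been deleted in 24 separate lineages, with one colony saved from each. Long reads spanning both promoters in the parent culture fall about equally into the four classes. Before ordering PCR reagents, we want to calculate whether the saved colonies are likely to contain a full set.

A hasty calculation would suggest 11 colonies, from ln(0.05)/ln(0.75), but that gives 95% confidence for only one specified class. Deletion captures each lineage's existing state. With a lopsided parent, rare classes would call for adding and then curing a recombinase plasmid. Here the classes are equally common and the lineages separate, so direct screening works. Each colony misses a given class with probability 0.75, making the chance of any gap at most 4 × 0.75^n. For 24 colonies, that is about 0.4%. Genotype the saved set as planned.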